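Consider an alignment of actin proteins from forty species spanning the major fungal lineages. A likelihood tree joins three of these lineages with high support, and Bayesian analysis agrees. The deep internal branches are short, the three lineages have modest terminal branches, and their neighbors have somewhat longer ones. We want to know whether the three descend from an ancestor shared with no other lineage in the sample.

Start from how the columns arise. Expected change equals rate times time, so a brief internode leaves few substitutions marking true relatives. Afterward, fast lineages overwrite those marks and sometimes converge, while slow lineages keep ancestral residues. If inference draws the fast lineages together, the slow ones are grouped as leftovers. The bias is systematic, so support can be high and more sites can strengthen it.

Such a group should be predictable from divergence alone. We therefore need a ranking that does not use our tree.

1. Composition can also unite sequences, so test each against the mean by chi-square. Passing addresses only that bias.
2. Changes at conserved sites reveal divergence. Count each sequence's unique substitutions in columns invariant in all but one or two sequences, counting two only if clearly independent.
3. Random sequences have no relatives and tend to join divergent branches. Generate 100 of alignment length with average amino acid frequencies. Add each separately, run parsimony with 20 random addition orders, and record attachments, including stems.
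4. Extreme branches mask moderate ones, which makes repetition essential. Remove whatever attracts at least 5% and repeat, for about four rounds. When chance attachment nears that threshold, compare ranks.
5. Close relatives conceal each other's changes. Repeat both measures with each remaining lineage's slowest member, counting only single unique substitutions and keeping a few outsiders to identify conserved columns. Reestimate likelihood branch lengths and compare terminals with internodes.
6. Shared constraints can mimic kinship, so map known functional differences.

If the three consistently rank slowest, especially with the next slowest as sister, or if function predicts them, report the clade as indistinguishable from artifact. If they are locally fastest, suspect long-branch attraction. Accept provisionally a clade that cuts across these patterns and survives model and sampling checks.

The threshold is heuristic, the approach is little tested, and slow lineages can be true relatives. Seek corroboration from other genes, indels, or intron positions.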